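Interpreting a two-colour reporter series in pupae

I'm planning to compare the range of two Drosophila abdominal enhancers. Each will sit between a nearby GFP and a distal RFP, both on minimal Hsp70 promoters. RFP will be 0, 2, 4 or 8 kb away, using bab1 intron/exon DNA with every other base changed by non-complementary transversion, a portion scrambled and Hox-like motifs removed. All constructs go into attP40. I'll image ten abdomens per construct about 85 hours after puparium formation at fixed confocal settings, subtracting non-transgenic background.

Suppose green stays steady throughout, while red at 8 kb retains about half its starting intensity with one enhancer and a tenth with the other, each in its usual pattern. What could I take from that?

The detail that catches my eye is the spacer, because adding distance also adds sequence, and even heavily altered DNA can contain accidental binding sites. To mislead you, though, it would have to repress one enhancer's output much more than the other's, and do so only at the distal promoter. Both enhancers face the same spacer at the same landing site, and the transversions should have destroyed nearly all the original bab1 sites. Steady green shows that neither enhancer is being shut down, while the unchanged red patterns argue against added regional activation or repression. I would therefore read the decline as an effect of distance.

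You could conclude that the two enhancers differ in their ability to act at long range. At 8 kb, one retains roughly five times as much of its starting output as the other. Because each is compared with its own 0 kb construct, this is more than a difference in baseline strength, and fixed differences in brightness or maturation between GFP and RFP do not enter the comparison.

Plot background-subtracted red as a fraction of the 0 kb mean, using the same abdominal region throughout for each enhancer and treating each animal as a replicate. The 2 and 4 kb points will show whether the loss is gradual or abrupt. The result describes range on an Hsp70 promoter with a competing promoter nearby, and gives you a good assay for mapping the sequences responsible.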